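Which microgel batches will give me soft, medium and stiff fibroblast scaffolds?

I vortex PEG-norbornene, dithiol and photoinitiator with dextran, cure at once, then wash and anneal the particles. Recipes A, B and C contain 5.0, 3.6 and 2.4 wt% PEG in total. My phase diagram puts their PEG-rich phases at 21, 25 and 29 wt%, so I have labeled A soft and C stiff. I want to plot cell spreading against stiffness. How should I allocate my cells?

Best answer: Hold off on seeding, because your labels may be backwards. Those phase concentrations apply at equilibrium. Vortexing seems to partly blend the phases, and prompt curing traps that state, so pellet polymer content follows total PEG roughly linearly. Expect A to hold the most polymer and C the least.

Confirm this by thermogravimetry on washed, swollen, identically packed pellets. Divide the mass lost at about 350–425 °C by the wet mass, and fit against total PEG, P, with an intercept. Keep the pause before curing short and fixed, since a long one raises polymer content.

Stiffness tends to rise with P but fall with the dextran-rich to PEG-rich volume ratio. Calculate that as VR ≈ [(Pt − P)/(P − Pb)]/1.1, where Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases. Add recipes that vary dextran at fixed P, regress measured modulus on P and VR, and test on recipes left out of the fit.

The supporting evidence is limited and single-particle moduli are noisy, so assign your final labels from rheology of the annealed scaffolds.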